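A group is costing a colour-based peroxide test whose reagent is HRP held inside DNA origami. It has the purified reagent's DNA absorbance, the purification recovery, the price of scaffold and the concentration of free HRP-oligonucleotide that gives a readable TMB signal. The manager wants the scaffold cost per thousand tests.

An absorbance-based concentration comes from all the DNA present, loaded or empty, so it cannot predict colour or cost. Open tubes at pH 5 can be over fivefold less active than free conjugate with TMB, whereas well-loaded closed cages can raise turnover roughly tenfold with ABTS at pH 7.5. Labs' findings conflict for untested reasons, so check yours first.

In the test's own buffer and substrate, measure r, the initial rate per mole of origami divided by that of free conjugate. Scaffold picomoles per thousand tests equal (reference nM / r) × test volume in µL / fractional recovery. Price that amount.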